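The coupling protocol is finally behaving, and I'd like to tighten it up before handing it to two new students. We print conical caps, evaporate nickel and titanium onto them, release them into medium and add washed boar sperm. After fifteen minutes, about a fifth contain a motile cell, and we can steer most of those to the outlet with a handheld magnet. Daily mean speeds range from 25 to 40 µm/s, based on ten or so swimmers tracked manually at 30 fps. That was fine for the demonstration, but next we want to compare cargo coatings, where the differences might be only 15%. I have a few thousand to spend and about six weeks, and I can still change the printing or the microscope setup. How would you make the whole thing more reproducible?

I'd compare coatings side by side within each ejaculate, because your daily variation is much larger than 15%. Include a reference cap every day, randomize the order and blind the students to the coatings.

- Control temperature first. Buy a heated stage, verify 37 to 38 °C in the liquid, and use chambers of fixed depth.
- Replace the handheld magnet with coil pairs giving about 5 mT, since its gradient can pull on the caps. A fixed magnet pair in a jig is the cheaper option. Record every coating under the same steady field, as even a uniform one can speed up capped sperm by well over 15%, probably because restraining the head changes the tail's waveform. Check whether yours respond by switching it off and on while following a few swimmers.
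- Record at 60 to 100 fps and track automatically in TrackMate with fixed settings. Aim for 30 to 50 swimmers per coating per ejaculate, plus free sperm as a health check.
- Standardize semen age, concentration, warming time and the fifteen-minute coupling. Store extended semen at 17 °C and require about 70% motility.
- Keep the cap design, and split each metal deposition batch across coatings. A fifth coupling is workable, so just print more.

Spend two weeks setting up, one having both students measure the same samples, and three comparing coatings. Plan on six to eight ejaculates from at least three boars, treating each ejaculate as one paired replicate.

Before starting, run identical caps under two blinded labels. If they routinely differ by more than about 10%, you need more swimmers or tighter handling.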